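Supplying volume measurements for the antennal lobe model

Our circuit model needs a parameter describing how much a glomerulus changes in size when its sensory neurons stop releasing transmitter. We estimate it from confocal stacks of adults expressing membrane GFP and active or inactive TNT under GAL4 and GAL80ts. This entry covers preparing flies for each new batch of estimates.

1. Keep flies at 17°C until about eight days after eclosion, because TNT injures younger axons more readily.
2. Induce both genotypes at 27.5°C for roughly four days. A long stay at 30°C makes more toxin and risks building injury into the parameter, which inactive controls cannot correct.
3. Check blind for beaded, fragmented or lost axons, since these settings are only starting points from one neuron class. If you find any, induce later, cooler or more briefly.
4. Verify the block in projection neurons, because the aim is the lowest dose that still silences.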